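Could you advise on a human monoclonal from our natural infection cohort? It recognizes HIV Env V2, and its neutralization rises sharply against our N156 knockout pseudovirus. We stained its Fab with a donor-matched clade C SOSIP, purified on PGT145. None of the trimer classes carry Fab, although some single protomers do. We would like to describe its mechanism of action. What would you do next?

Hold off on claiming trimer disruption. That neutralization gain suggests your antibody needs occluded-open Env, where protomers rotate outward but remain together.

Put N156Q into your SOSIP, leaving N160 and its stabilization alone. Losing this apex-bracing glycan can reveal whole complexes. Assay PGT145 binding before loading your column, because some N156 variants bind badly and are more often non-native. If it is weak, consider 2G12 if that binds. After size exclusion, confirm assembled trimers by EM, then add Fab to mutant and parent side by side. That comparison matters because support comes from just a few macaque antibodies.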